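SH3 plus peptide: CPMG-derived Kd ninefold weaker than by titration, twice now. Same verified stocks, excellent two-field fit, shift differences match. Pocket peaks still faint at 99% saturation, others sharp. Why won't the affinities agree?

My best bet is that the complex exchanges between two or more bound conformations, raising the bound R2. At 99% saturation, broadening from binding should have largely gone, so faint pocket peaks point to a second process. The usual fit gives both states the same R2 and compensates by lowering the bound population, which inflates Kd even with an excellent fit and matching shifts. I would trust the titration for now, provided its protein concentration wasn't far above Kd.

The other candidate, which can amplify the first, is the calculation of free peptide. In a lightly loaded sample, it is a tiny difference between total and bound. With 1 mM protein and 50 µM peptide, a bound population of 4.95% gives a Kd of 10 µM, whereas 4.57% gives 90 µM.

Calculate the population from your titration Kd and the binding quadratic, then refit with it fixed, floating free and bound R2 per residue and field. The fit should be at least as good, keep the shift agreement and put large bound R2 values on the faint peaks. The Kd agreement is now imposed, and those R2 values can also absorb concentration errors. Report koff from both fits.

The deciding experiment is dispersion on the saturated sample, repeated with two to three times the free peptide at the same pH. Residual binding broadening will fall steeply, while motion within the complex will stay unchanged. Quick HSQCs will give you a preview, and an apo dispersion run will show whether the free protein also contributes.

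If the exchange persists and you want its rates, fit all samples together with binding followed by a bound-state rearrangement, using the saturated data to define the second step. Constrain the overall Kd to the titration value, remembering that it equals the first-step Kd divided by (1 + K), where K is the ratio of rearranged to initial complex. If the exchange disappears, keep two states and fit three or four peptide ratios globally with explicit mass balance.

Should the pocket peaks be too faint to measure, try warming (recovery supports exchange) or methyl probes. CEST suits a slower second step and R1rho a faster one. Failing that, confirm Kd by ITC or tryptophan fluorescence and report the CPMG rates as apparent.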